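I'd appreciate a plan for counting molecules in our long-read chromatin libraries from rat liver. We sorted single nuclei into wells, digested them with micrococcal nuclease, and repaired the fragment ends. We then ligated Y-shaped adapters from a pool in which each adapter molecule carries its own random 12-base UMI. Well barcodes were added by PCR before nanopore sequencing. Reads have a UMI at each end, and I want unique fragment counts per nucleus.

Matching end UMIs are expected when single-adapter Tn5 fragments are tagged by droplet PCR, where an untagged end can apparently copy its strand's own tag. Your UMIs were ligated independently, so the usual treatment applies, with chance identity of about 4^(−12).

Assign reads to wells, align them, and orient the two UMIs by genomic position. Group reads by well, fragment coordinates and UMI pair, allowing for sequencing errors. Correct each UMI using other reads in its family, never the opposite end. Count each family once, and inspect any substantial excess of identical ends as a possible extraction or library artifact.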